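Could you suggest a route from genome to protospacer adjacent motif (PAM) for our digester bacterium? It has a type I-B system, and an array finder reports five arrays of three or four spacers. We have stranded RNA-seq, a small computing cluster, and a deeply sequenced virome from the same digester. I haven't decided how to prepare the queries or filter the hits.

Most people would fear a shortage of relevant phages, but a deep local virome is about the best collection you could have. The weaker link is that each array offers little evidence of where its repeating part ends. Whatever a pattern finder fails to recognise as constant gets handed to the variable sequence next door.

Thus every spacer may carry a piece of repeat, probably because divergent end copies shorten the consensus. Each extra base adds about 0.75 mismatches to a real target, and a 5′ addition makes you extract flanks beyond the PAM.

Begin by comparing the spacers among themselves. Orient each repeat family with your RNA-seq, stack its distinct spacers flush left and then flush right, and look for a terminal run of nearly identical columns. Give any such run back to the repeat, leaving lone conserved bases alone. Only then search the virome, excluding CRISPR arrays. Count mismatches over the whole corrected spacer, allowing perhaps three, and plot ten bases on each side of nonredundant hits, looking for a motif directly against the 5′ end.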